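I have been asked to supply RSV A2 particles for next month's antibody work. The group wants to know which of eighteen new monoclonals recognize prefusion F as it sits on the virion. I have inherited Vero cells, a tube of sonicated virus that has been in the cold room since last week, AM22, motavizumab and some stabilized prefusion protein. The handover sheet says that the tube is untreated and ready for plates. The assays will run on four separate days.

My first thought is to use that tube, but untreated does not mean prefusion. F refolds by itself and never folds back. After sonication and more than three days at 4 °C, I expect AM22 to read near background while motavizumab still binds. I could end up rejecting exactly the antibodies we want. Fixing the tube now would not rescue it, so I need fresh material.

Before harvesting, I need a readout. I will set up a sandwich ELISA whose capture antibody blocks neither detector, and titrate samples beside the stabilized protein. For each detector, I will pick an absorbance in the linear range and multiply the standard concentration giving it by the sample dilution factor giving it. The AM22 result divided by the motavizumab result is my relative prefusion level.

That ratio will set the harvest time, starting around 60 hours after infection. I will scrape and clarify cold, skip the sonicator and measure at once. Unfixed virus is for that day only.

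Four assay days mean that I should fix on harvest day. I will run a formaldehyde series at room temperature for 12–24 hours, with an untreated control. I expect a window of roughly 0.016–0.18%, with 0.05% a sensible candidate. At about 0.01% or less F should still decay, and at about 0.27% or more I would lose nearly all binding. Those boundaries rest on thin evidence, so I will take the middle of my own window, requiring both a high ratio and retained total F. My labels must distinguish formaldehyde from formalin.

Next I will dialyze into 550 mM sodium chloride, since low salt may trigger refolding, and freeze aliquots at −80 °C. Inactivation needs a separate test.

Through the month I will compare fresh, aged and fixed aliquots. Losing AM22 binding alone, with the standard still detected, means refolding. Losing both signals sends me looking for overfixation, lost antigen or failed capture.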